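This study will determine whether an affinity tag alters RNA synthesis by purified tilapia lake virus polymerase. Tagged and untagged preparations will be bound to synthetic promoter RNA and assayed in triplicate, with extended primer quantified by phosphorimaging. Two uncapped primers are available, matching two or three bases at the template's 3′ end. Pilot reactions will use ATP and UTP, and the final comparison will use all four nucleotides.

The two-match primer will be primary because it ends opposite base 2, which occupies the incoming-nucleotide site. Although nominally more stable, three matches reach a sequestered base and can give pilot signal that disappears with CTP, the partner of base 2. Competition is the likely but unmeasured cause, so both primers will be checked with ATP and UTP, then added CTP, then all four. Product loss upon adding CTP will disqualify a primer, even if no-primer lanes are blank. Tag effects will be estimated only with a primer that extends in the complete mix.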